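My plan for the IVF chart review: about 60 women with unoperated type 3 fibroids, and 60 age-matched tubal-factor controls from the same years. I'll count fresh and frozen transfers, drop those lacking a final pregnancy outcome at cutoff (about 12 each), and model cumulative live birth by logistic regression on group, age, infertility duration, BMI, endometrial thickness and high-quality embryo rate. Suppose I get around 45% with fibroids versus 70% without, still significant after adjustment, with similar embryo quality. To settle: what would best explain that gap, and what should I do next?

The best explanation is that type 3 fibroids impair implantation or early pregnancy maintenance. They contact the endometrium, and similar embryo quality with an adjusted gap points to the uterus, although a chart review cannot prove causation.

Could dropping unfinished cases create the gap? The remaining counts are roughly 22/48 versus 34/48. Erasing that would require all 12 excluded fibroid patients to deliver and none of the 12 controls. With equal losses from the same years, that is implausible.

Next I'll report the adjusted effect with its confidence interval, compare implantation and miscarriage rates, and explore fibroid size. Then I'll plan a prospective comparison of myomectomy with no surgery, to test whether removal helps.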